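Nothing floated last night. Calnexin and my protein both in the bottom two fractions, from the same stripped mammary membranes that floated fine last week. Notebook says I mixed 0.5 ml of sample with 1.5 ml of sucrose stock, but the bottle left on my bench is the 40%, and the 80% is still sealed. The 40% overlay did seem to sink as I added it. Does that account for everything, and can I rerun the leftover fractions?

Yes, the wrong bottle accounts for everything. Assuming a sucrose-free sample, your load was 30% instead of 60%, so the 40% overlay sank and left no dense layer for the membranes to float out of. If the fractions stayed cold and haven't had TCA or sample buffer, they're worth rerunning.

1. Pool the bottom two fractions, resuspend any pellet still in the tube, and save a little as input.
2. Measure the sucrose with a refractometer if you can, remembering that Brix is w/w and your stocks may be w/v. Otherwise assume 30 to 35%.
3. Mix in 1.5 volumes of 80% stock, which gives about 60 to 62%. Check first that the stock hasn't crystallised.
4. If that won't fit, split it between tubes. Alternatively, dilute the original pool at least fourfold in buffer, pellet at 100,000 g for an hour, resuspend in 0.5 ml and add 1.5 ml of 80%.
5. Overlay and spin as you did last week, checking that the 40% sits on top with a sharp boundary.

Run it today with fresh protease inhibitors. Calnexin and your protein should float together again, although recovery may be lower, so use fresh membranes for any quantitative comparison, or if calnexin still stays down.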